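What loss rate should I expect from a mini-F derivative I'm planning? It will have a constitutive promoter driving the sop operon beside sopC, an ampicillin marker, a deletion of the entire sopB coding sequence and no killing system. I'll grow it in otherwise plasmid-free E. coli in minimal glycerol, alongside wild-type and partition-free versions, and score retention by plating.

Predicting inheritance from a damaged component usually takes care, because a fraction of normal activity can be enough to finish a job. With mini-F genes beside their centromere, SopB variants severalfold weaker at stimulating SopA can look almost normal, even under a constitutive promoter. The explanation is unsettled, and such alleles are best ranked by supplying the operon from another plasmid.

That concealment needs some working SopB, however, and your cells will have none. Nothing will link sopC to SopA, wherever the remaining gene sits.

Expect loss around the rate of your partition-free control, and use the single-plasmid assay as planned. Sample soon after removing ampicillin, then calculate loss per generation as 1 − (Fₙ/F₀)^(1/n), where F is the plasmid-bearing fraction and n counts generations.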